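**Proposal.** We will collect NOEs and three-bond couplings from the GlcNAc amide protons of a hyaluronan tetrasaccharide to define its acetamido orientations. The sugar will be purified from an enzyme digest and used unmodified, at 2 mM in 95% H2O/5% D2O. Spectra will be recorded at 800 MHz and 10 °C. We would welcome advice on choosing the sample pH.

**Review.** Hyaluronan makes people fear viscous samples and broad lines, but four residues at 2 mM will hardly thicken water.

More relevant is that exchanging protons are to be observed, and the pH would normally come from precedent. Precedent misleads when the new subject differs in the very property being predicted. Bacterial start codons ranked for strength on one gene, for example, can change order on another. Likewise, labeling this sugar with 2-aminobenzoic acid opens a ring and adds an aniline NH, and the best pH for seeing both linker NH protons is 9.4, well above the generic estimate of 7.5 to 8.

Your sugar, however, is unmodified. It has no such linker, and is exactly the material on which the customary conditions were established. Alkali would only speed amide exchange and risk epimerizing or degrading the reducing end. Adjust the sample to pH 6 and collect your spectra as usual.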